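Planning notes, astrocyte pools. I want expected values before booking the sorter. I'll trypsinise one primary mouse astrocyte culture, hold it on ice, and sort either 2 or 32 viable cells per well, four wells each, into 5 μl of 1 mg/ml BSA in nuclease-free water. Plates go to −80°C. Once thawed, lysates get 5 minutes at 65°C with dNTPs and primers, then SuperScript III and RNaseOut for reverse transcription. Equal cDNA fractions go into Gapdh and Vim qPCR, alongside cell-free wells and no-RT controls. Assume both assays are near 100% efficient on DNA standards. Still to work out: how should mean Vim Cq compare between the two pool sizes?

Mean Vim Cq should be about four cycles lower in the 32-cell wells. They receive 16 times as many cells, and at near-100% efficiency each doubling of template saves one cycle.

DNA standards do not test lysis or reverse transcription, so could the larger pools yield less cDNA per cell? They would have to overload the reaction or bring in appreciable inhibitor. Thirty-two cells contain roughly 0.3–0.6 ng of RNA, far below the enzyme's capacity, and even one sorted droplet per cell adds only roughly 0.1 μl or less. Both groups share the same hypotonic lysis, freezing and heating, so yield should stay proportional to cell number.

Vim is abundant in cultured astrocytes and should be readily detected from two cells. Those wells will scatter more because individual cells differ, so with four replicates the observed gap could miss four by roughly a cycle.

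Gapdh should shift by about the same amount, leaving Vim minus Gapdh Cq similar between pool sizes. The planning value is a four-cycle difference in raw Cq.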